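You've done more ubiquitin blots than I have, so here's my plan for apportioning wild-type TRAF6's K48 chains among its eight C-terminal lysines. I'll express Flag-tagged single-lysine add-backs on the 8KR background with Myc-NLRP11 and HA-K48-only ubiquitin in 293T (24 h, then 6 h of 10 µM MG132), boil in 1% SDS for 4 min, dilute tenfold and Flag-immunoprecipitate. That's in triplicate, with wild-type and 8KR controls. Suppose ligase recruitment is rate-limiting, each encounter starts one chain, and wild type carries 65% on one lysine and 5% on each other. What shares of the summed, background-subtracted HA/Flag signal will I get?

Let's draw wild type first: the ligase arrives, and eight lysines compete for one chain. The favoured lysine wins 65% of the time. In an add-back, the ligase arrives just as often, but the remaining lysine has no competitors. Since recruitment is limiting and each encounter starts a chain, even a normally minor site now gets them all.

Could its thirteenfold slower chemistry still show? It would if the ligase often left before transfer, but our premise excludes that. Could the arginine substitutions distort folding or chain extension? They preserve charge, and any two add-backs differ at only two positions, so we'd expect modest unevenness at most. Dividing by Flag and subtracting 8KR correct for recovery and background, but neither restores the missing competition.

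We should therefore get about 12.5% for each of the eight. Each add-back will give roughly the wild-type signal, so their sum will be about eight times wild type, which reveals that the shares aren't additive. This shows which lysines can accept a chain. To apportion normal usage, we need quantitative diglycine-remnant mass spectrometry on wild-type TRAF6, with labelled peptide standards and K48 linkage established separately. Single K-to-R mutants would suffer the same rerouting.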